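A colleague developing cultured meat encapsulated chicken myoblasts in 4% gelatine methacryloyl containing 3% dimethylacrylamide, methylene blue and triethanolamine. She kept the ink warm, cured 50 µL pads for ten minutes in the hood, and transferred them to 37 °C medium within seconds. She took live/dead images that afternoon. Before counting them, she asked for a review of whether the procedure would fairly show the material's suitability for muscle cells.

Survival in these gels reflects exposure to leftover monomer, whose toxicity rises steeply with temperature. A pad can be solid with roughly four-fifths of its double bonds unreacted. Her swift transfer therefore warmed cells still surrounded by dimethylacrylamide, and same-day images will miss delayed deaths.

She should repeat the work with both cure and washes at 4 °C, lowering the monomer to 2% or less. Fresh cells go into ink cooled as far as pipetting permits, then into chilled moulds. Each cured pad needs one or two ten-minute soaks in 3 mL of cold medium, followed by fresh medium, before it enters the incubator.

An hour at 37 °C will reveal whether a cell-free pad has crosslinked or merely set like jelly. She should also hold chilling time constant and measure stiffness, since some formulations cure firmer after cooling.

Support for this approach is limited to one fibroblast line and chemistry. She should test myoblast cold tolerance and follow survival and spreading on days 0, 1 and 7 alongside her original procedure.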